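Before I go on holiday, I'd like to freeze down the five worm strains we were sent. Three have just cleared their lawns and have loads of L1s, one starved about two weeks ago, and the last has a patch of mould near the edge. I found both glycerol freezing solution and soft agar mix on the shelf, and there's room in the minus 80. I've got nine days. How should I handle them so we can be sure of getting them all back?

Freeze the three freshly starved strains today and regrow the other two. Nine days is enough to test thaw them all. I'd use soft agar, since you can scoop out a little without thawing the vial, though liquid glycerol also works if you thaw whole vials.

1. Today, chunk the old starved strain onto two or three seeded plates. At 20°C, expect plenty of starved L1s in about five days.
2. Pick 15 to 20 adults per fresh plate from the mouldy strain, well away from the patch, and move them again tomorrow. If mould follows, bleach gravid adults straight away.
3. Chunk a backup of each ready strain, then wash off the rest in about 2 mL of S buffer or M9 and chill on ice for 15 minutes.
4. Add an equal volume of melted soft agar mix held at 50°C, and split among three or four cryovials.
5. Put them at minus 80 in a polystyrene box, because slow cooling matters.
6. After a day or two, thaw a scoop onto a seeded plate and look for crawling worms the next day.
7. Freeze the other two by day 6 or 7 and test them likewise.

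Leave a Parafilmed plate of each at 15°C. They'll keep for a couple of months, covering any failed or late freeze.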